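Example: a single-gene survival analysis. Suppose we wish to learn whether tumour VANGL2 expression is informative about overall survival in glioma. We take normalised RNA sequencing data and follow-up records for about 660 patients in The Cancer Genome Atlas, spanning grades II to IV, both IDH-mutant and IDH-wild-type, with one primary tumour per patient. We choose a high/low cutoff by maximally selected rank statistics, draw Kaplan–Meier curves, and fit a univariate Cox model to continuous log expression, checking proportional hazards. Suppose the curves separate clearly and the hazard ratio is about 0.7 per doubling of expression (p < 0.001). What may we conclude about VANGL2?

A univariate Cox model credits a gene with the survival differences of anything its expression tracks. This cohort mixes IDH-wild-type glioblastomas, with median survival of roughly a year, and IDH-mutant lower-grade tumours, with survival of many years. Thousands of genes differ between them, so even a modest subtype difference in VANGL2 could produce this result. The optimised cutoff also exaggerates the curves' separation.

We may conclude only that higher VANGL2 accompanies longer survival in the pooled cohort. Within subtypes, the association could persist, vanish or reverse. Before calling VANGL2 independently prognostic, we should refit with IDH status, grade, 1p/19q codeletion and age, and examine each IDH group separately.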